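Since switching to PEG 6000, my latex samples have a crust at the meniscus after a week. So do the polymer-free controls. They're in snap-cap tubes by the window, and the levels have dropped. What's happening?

Your samples are almost certainly evaporating. The levels have dropped, and as the meniscus recedes it leaves latex to dry on the wall. The polymer-free controls do it too, so the switch to PEG 6000 is probably a coincidence. Snap caps seal imperfectly, and warmth from the window speeds the loss.

Make fresh samples in screw-cap tubes with O-rings, sized to leave little headspace, and store them upright in a cupboard at a steady temperature. Give them a brief, gentle spin after mixing to bring droplets off the wall. If you have to use snap caps, wrap them in Parafilm and keep them in a closed box with damp tissue.

To confirm it, weigh a control stored each way now and again in a week. Each milligram lost is about a microlitre of water, and the well-sealed tube should hold its weight and stay clean. If a ring still forms without weight loss, the beads are probably collecting at the wall or air interface, so try glass vials and avoid shaking.

I wouldn't use the old samples for anything quantitative, because the PEG, salt and latex have all become more concentrated. Topping up won't reliably redisperse dried latex, and stray flakes can look like aggregation.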